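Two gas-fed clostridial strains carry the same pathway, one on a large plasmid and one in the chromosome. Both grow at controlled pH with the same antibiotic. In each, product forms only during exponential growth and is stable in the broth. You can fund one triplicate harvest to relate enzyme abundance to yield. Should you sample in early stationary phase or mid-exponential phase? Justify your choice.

Model answer: A single time point is to explain an accumulated total, which can mislead when much of that total builds up under later, different conditions. Plasmid and integrated strains with similar early enzyme levels can diverge by stationary phase, as plasmid expression can wane under selection for unknown reasons. Where production continues that late, a lone harvest belongs at the start of the plateau.

These strains, however, have finished making product by then. Enzyme gained or lost afterwards adds nothing to yield, and a stationary sample would describe cells that are no longer producing.

Choose mid-exponential phase. Collect three cultures per strain, quantify the enzymes against peptide standards, sum them by operon and for the whole pathway, and compare the ranking with final titers.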